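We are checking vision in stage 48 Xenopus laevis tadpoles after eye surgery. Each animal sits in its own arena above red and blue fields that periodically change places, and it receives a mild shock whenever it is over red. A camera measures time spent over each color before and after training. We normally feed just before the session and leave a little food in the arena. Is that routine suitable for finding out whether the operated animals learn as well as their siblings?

A tadpole's direction of travel can be scored only while it swims, and full tadpoles often keep still. That is why a test of following a rotating pattern calls for about 24 hours without food. Your colors change places, but your measurement is learned avoidance of the one paired with shock. You are not scoring swimming direction, so keep your routine.

Feed all groups directly before training and leave food in every arena throughout. Hungry tadpoles fail to learn this task, so a fast could make animals with useful sight appear blind. This advice comes from hands-on experience, and the size of the effect is uncertain, so confirm that your intact siblings learn under the same conditions.

Compare each animal's time over red before and after training, applying the same learning criterion to all groups. Expect most normal tadpoles to learn and very few blind ones to do so, and include blind controls if available. You can then judge where the operated animals fall between the two.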